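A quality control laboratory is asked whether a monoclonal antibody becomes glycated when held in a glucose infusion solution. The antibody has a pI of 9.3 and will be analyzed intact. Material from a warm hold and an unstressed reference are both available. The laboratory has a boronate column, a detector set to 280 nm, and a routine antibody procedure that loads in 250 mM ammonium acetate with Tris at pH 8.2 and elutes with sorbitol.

Loading salt deserves suspicion when an intact protein is acidic. Such a protein is strongly negative in alkaline buffer, and 250 mM ammonium acetate or added magnesium can make its unglycated form bind, exaggerating glycation. Salt may screen a protective repulsion from the negatively charged ligand, although that explanation is untested.

This antibody has a pI of 9.3 and carries a net positive charge at pH 8.2. There is no overall repulsion to preserve. Salt instead helps to weaken ionic attraction to the column, while Tris shields against weak nonspecific interactions. The routine procedure is therefore the appropriate choice.

1. Purify both samples by size exclusion. This removes glucose, which competes for the ligand, and small molecules that absorb ultraviolet light.
2. Equilibrate the column in the usual loading buffer at the established flow rate and temperature, and record a buffer blank through the full program.
3. Inject the reference and continue with loading buffer until the flow-through peak returns to baseline.
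4. Apply the sorbitol eluent until the bound peak has emerged. Confirm once that a higher sorbitol concentration does not enlarge it.
5. Clean with dilute acetic acid as the column instructions allow, and re-equilibrate.
6. Run the held sample at the same protein load, and repeat both injections to establish precision.
7. Subtract the blank and calculate apparent glycation as 100 × bound area / (bound area + flow-through area).
8. As with any new analyte, examine the collected fractions by intact mass spectrometry. Remove the N-glycans first, since galactose in a glycan adds the same 162 Da as an attached glucose.

Report the two percentages together. Some binding of the reference is reasonable, because antibodies often acquire glucose during cell culture. An increase beyond the variation between injections, supported by the mass spectra, indicates glycation during the hold.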